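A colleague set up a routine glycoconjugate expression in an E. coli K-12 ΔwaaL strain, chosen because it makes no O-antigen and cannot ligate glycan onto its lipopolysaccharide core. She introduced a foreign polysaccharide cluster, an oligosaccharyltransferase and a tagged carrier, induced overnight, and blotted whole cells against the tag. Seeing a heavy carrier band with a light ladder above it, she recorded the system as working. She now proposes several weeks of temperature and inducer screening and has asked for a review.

The proposal leaves out a variable that could matter more than induction, which is the host. K-12 lacks O-antigen because wbbL is disrupted, but the rest of that cluster is still present after waaL is removed. In some systems those genes hold glycosylation down, and deleting them can turn a mostly unmodified carrier into a mostly modified one, with roughly tenfold more conjugate sugar. Other systems convert well with the genes in place. I would reorder her work as follows.

First, she should confirm the genotype and quantify conversion on an unsaturated tag blot. The fraction is G/(G+U), where G is the entire ladder and U is the unmodified band, both corrected for background. Glycan-specific serum and a culture lacking the transferase will establish that the ladder is real. Figures from another host cannot replace this measurement.

Second, she should confirm glycan synthesis by immunostaining a ligase-positive strain carrying the cluster, remembering that synthesis does not guarantee transfer.

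Third, if conversion is as low as it looks, she should delete the five genes from wbbH through wbbL by Lambda Red recombination and excise the marker. Initiation and precursor genes such as wecA must stay. The deletion could hurt if her pathway borrows one of the removed enzymes.

Fourth, she should grow parent and mutant with identical plasmids, add 1 mM IPTG at an OD600 of 0.6-0.8, and harvest after 10-12 hours at 30 °C. She needs both the fraction and purified conjugate sugar per litre, because reduced carrier expression can flatter the fraction.

That comparison is essential, since the evidence covers few systems and neither the responsible gene nor the mechanism is known. If conversion remains poor, she should turn to glycan supply and expression balance, including transferase levels. Induction screening belongs at that stage, and column sizing should await a pilot in the final host.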